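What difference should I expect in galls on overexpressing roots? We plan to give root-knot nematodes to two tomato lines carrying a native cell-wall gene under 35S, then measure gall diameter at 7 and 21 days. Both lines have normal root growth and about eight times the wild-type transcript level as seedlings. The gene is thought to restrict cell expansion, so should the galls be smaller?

Stunted roots would ordinarily confound this, but yours grow normally. The weaker link is that your prediction carries a number from one kind of tissue into another. Cells that an invader has reprogrammed needn't make or keep a product as they did before, and that applies to controls too.

Eightfold describes seedlings, whereas your effect depends on galls. If the transgene quietens there, or the native copy switches on, equal galls could wrongly count against your hypothesis. A rise would instead leave you underestimating the dose. Results for 35S in nematode-infected roots are mixed between labs, so this is a possibility to test, and I can't predict its direction.

On both scoring days, cut out the measured galls from both lines and wild type. Collect equivalent mock root segments and an untreated baseline. Assay total transcript and protein with references verified as stable in galls. Expect your hypothesis to predict smaller galls only where transgenic galls prove to contain more product than wild-type galls of the same age.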